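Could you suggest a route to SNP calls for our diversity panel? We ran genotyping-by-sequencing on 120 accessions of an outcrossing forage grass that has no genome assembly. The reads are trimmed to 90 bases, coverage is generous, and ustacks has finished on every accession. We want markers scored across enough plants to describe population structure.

Merge with a second ustacks run, because cstacks can silently lose most shared tags, especially deeply sequenced ones. Pool every accession's consensus sequences, uniquely named by sample, into a FASTQ with constant high qualities. Run ustacks with `-m 1 -M 2 -N 4`, since each record is already a locus. Keep clusters containing at least half the accessions. Before aligning reads, use all-against-all blastn to keep one tag per group at 98% identity or above, because alleles left as separate references hide SNPs. Evidence is limited, so compare with cstacks on your version.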